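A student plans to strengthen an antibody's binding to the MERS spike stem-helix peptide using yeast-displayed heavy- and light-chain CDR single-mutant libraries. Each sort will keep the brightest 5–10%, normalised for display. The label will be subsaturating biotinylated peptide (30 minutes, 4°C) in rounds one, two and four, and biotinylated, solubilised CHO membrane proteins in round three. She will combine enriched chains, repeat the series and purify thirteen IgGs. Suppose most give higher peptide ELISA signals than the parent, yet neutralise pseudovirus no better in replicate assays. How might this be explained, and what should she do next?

Let's write down what each round rewards. Rounds one, two and four keep the cells that bind the most peptide. Round three contains no peptide, only a mixture of CHO membrane proteins, which is a reagent for detecting nonspecific binding. Normally we would keep the dim cells there. As written, she keeps the brightest 5–10%, so she selects the stickiest clones and discards the clean ones, then does it again after combining chains.

Could the peptide rounds rescue this? They should preserve peptide binding, but they cannot recover discarded clones, and extra hydrophobicity or positive charge can raise both signals. Single mutations may have modest effects, but two stringent selections with chain combination between them give those effects room to accumulate. Sticky IgGs can then give higher ELISA signals without engaging the viral spike any better.

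We should also consider a real affinity gain that fails to carry over. The free peptide is accessible and flexible, whereas the stem helix on the spike is crowded and near the membrane, so access might limit neutralisation. That could contribute, but we cannot infer it from antibodies selected for stickiness.

So our leading explanation is polyreactivity enriched by the round-three gate. She should test all thirteen IgGs beside the parent against CHO membrane proteins, an unrelated peptide and blocked, uncoated wells, and measure Fab affinity for both peptide and prefusion spike. She should then return to the pools saved before the first CHO sort and collect well-displaying, CHO-negative cells in both series. If clean clones bind peptide better but still neutralise no better, she should add a sort on trimeric spike.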